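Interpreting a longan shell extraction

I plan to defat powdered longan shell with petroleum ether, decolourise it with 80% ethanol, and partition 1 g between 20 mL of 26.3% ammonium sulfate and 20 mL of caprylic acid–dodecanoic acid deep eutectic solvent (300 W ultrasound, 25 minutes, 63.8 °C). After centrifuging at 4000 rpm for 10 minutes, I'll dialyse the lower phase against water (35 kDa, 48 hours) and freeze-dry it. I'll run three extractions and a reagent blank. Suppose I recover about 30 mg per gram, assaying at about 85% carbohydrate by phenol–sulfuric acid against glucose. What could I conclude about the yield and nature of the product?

Petroleum ether and ethanol remove lipids, pigments and small sugars. Polysaccharides then partition into the lower, salt-rich phase, and dialysis removes salt and small molecules. Proteins and nucleic acids could also be retained, but heat and salt favour protein collecting at the interface, and shell contains little nucleic acid. Substantial contamination would also be hard to reconcile with 85% carbohydrate.

With a negligible blank and consistent replicates, you could report about a 3% yield of crude, water-soluble, predominantly polysaccharide material, large enough to be retained by a nominal 35 kDa membrane. That corresponds to roughly 25 mg of carbohydrate, as glucose equivalents, per gram of powder extracted.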